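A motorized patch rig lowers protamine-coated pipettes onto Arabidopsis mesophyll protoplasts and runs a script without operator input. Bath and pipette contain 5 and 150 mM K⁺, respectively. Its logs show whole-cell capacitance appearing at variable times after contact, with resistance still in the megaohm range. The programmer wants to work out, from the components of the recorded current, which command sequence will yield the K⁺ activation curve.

Script a 0 mV command from before contact until the current has dropped and steadied, typically within ten minutes, and for 20–30 seconds between pulses. This choice is empirical, from one laboratory, so track survival on the rig.

To see why it matters, write

I = G_b(V − E_b) + gP(V − E_r),

where G_b is background conductance, g is maximal gated conductance, P is fractional activation, and E_b and E_r are reversal potentials. Separating the terms requires a stable background. Holding near the K⁺ equilibrium potential looks sensible, but without a prior gigaseal it often produces runaway inward current and cell loss.

If P stays fixed during a fast ramp, the trace is linear, with dI/dV = G_b + gP. Therefore, after small steps verify access and input resistance, run one-second pulses from +120 to −160 mV, each ending in a 30 ms ramp from +70 to −70 mV. Fit the slopes using P = 1/(1 + exp[zF(V − V½)/RT]), with junction-corrected pulse voltage V, gating charge z, and midpoint V½. Since P is already large at the hold, ordinary leak subtraction would erase channel current.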